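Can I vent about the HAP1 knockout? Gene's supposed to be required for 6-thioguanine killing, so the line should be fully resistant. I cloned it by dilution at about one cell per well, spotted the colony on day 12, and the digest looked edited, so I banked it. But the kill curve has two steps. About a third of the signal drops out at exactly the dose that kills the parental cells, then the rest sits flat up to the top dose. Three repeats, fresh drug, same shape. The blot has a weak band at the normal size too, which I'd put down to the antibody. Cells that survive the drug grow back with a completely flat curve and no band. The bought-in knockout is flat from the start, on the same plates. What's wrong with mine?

Your line is almost certainly a mixture of knockout and wild-type cells. The first step is the wild-type cells dying at the parental dose, and the plateau is your real knockout. The weak band is real protein too, which is why it disappears after selection. At one cell per well, about 40% of occupied wells start with more than one cell, and by day 12 two colonies can look like one. Editing after the first division could give the same result.

The fix is to reclone from your bank. Sort single cells, or dilute to about 0.3 cells per well across two or three plates, and mark wells with a single small colony around days 3 to 5. Roughly two thirds should be knockouts if both types clone equally well. Keep two or three with a clean frameshift by sequencing, no band and a flat curve. Check their ploidy as well, since HAP1 readily becomes diploid. A wild-type sibling clone makes a useful control.

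For confirmation, sequence the target from the banked cells and the drug survivors. The functional allele should disappear in the survivors. Those survivors will do for pilot work, but I'd reclone from untreated cells, because thioguanine is mutagenic and selecting with it makes any resistance claim circular. Label the existing vials as mixed so nobody else gets caught out.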